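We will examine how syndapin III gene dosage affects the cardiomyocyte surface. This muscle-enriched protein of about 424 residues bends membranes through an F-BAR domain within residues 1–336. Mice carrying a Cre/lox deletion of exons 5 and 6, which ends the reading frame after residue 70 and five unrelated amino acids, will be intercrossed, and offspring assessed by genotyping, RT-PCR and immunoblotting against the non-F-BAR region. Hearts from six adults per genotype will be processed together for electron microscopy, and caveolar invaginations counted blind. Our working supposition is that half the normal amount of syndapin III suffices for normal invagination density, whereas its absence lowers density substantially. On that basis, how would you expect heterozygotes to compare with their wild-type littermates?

Syndapin III shapes membranes through a curved dimer formed by the long helices of two F-BAR domains. A residual fragment, which the antibody would miss, could affect heterozygotes if it interfered with the normal protein. However, 70 residues represent only about a fifth of that domain and are unlikely to fold or dimerize stably, and the premature stop should also promote nonsense-mediated decay. The allele should therefore behave as a simple null.

Heterozygotes should make roughly half the normal amount of protein, which you suppose is sufficient. I would expect their caveolar invagination density to match that of wild-type littermates within animal-to-animal variation, with a substantial reduction only in homozygous knockouts.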